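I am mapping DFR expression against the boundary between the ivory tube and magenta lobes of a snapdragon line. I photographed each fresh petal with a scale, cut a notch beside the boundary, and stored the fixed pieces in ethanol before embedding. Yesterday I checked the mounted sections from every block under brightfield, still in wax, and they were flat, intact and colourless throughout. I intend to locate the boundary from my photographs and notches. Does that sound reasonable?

Yes, go ahead. Relying on fresh photographs wastes a better reference when pigment has survived into the wax, as it can in snapdragon, because you could then record it in the very section you hybridize. Your sections are already colourless, so dewaxing will cost you no pattern.

1. On each fresh photograph, locate the colour boundary relative to the notch and nearby veins.
2. Choose sections containing those landmarks, keeping track of their order and orientation.
3. Dewax and hybridize as usual, with a sense probe on neighbouring sections.
4. Mark where DFR signal ends without consulting the photographs.
5. Transfer the colour boundary as a fraction of the distance between landmarks, which partly allows for shrinkage.
6. Estimate the error by predicting the position of a landmark you did not use, and repeat the comparison in several flowers.

Treat offsets smaller than that error as unresolved, since you are matching a curved surface to a thin slice. A larger mismatch could reflect timing, because pigment can remain after its transcripts have gone.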